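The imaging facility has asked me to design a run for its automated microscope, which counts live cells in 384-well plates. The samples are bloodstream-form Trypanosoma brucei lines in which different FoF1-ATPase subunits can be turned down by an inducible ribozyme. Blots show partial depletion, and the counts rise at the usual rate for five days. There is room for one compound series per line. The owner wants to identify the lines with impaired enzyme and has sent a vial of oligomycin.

These cells keep multiplying with only part of each subunit, so spare ATPase capacity could be covering a defect. Counting them under a microscope will not cure oligomycin's poor discrimination, which may amount to just a twofold EC50 change after heavy depletion.

My one series should be carboxyatractyloside. It inhibits the carrier that brings ATP to the enzyme, and depleted cells can be ten or more times as sensitive. Support comes from only a little knockdown work, so a small pilot of both compounds on a known subunit line and parental cells must come first. I will also look for precipitate, because doses may reach millimolar levels and crystals could confuse the counting.

Once the complexes have had about four days to decline, I will dose induced and uninduced cells side by side across four orders of magnitude. I will normalize each to its own drug-free counts, divide the uninduced EC50 by the induced EC50, and flag log ratios beyond parental variation. Those lines go on to native gels, carrier immunoblots and safranin O assays.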